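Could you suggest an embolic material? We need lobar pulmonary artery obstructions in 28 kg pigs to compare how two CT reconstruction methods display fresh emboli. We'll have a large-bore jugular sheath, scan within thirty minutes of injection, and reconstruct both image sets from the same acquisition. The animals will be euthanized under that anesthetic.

With any implanted blockage, I first ask whether the body could remove it before it has done its job. The usual choice, autologous clot, does dissolve. That undermines chronic pulmonary hypertension models, where 15 cm silk strands alone provide persistent large-artery plugs, probably by tangling.

For dissolution to mislead you, however, it would have to erase the target or change it between the measurements being compared. Lobar clots will outlast your half hour, and both reconstructions use the same raw data. Some lysis may well begin, but each method will be shown exactly the same embolus.

Use autologous clot. Let the pig's blood set in tubing, cut lobar-sized casts, flush them through the sheath while monitoring pressure, and scan as planned.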